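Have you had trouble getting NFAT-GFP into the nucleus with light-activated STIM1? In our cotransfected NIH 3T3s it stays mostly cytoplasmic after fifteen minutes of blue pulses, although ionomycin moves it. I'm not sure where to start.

My best bet is that the calcium rise is too weak or intermittent. Ionomycin shows that the reporter and calcineurin work, but NFAT needs sustained calcium to accumulate in the nucleus.

Start by running the same pulses with a red calcium indicator, such as jRGECO1a if your actuator's tag allows, alongside an indicator-only control for blue light artefacts.

- If calcium falls between pulses, shorten the gaps. LOV-based actuators switch off within tens of seconds, so try one second of 470 nm light every five to ten seconds. CRY2 versions tolerate longer gaps.
- If calcium never rises, check blue output at the dish and actuator expression in the GFP-positive cells. Titrate actuator DNA down as well as up, since higher expression can weaken responses, possibly because Orai channels are scarce.
- If calcium stays up, extend stimulation to 30 to 45 minutes at 37°C and score dim GFP cells, since excess NFAT translocates poorly.
- If the rise is small, use about 2 mM external calcium and try 1 µM thapsigargin. If that also fails to move NFAT, endogenous calcium entry may be limiting, so cotransfect a little Orai1.

Score nuclear to cytoplasmic ratios in double-positive cells, including those with barely visible actuator. Excess actuator may not matter in 3T3s, but if the brightest respond worst, use less or co-express Orai1. GFP imaging also activates the actuator, so use a separate dish fixed in the dark for your baseline. If nothing helps, test the plasmids in HeLa or HEK293 cells.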